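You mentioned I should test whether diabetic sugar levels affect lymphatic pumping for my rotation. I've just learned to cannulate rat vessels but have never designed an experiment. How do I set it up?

Compare high glucose with an osmotic control, since extra sugar also raises osmolarity.

1. Prepare buffer with 5 mM glucose, 25 mM glucose, and 5 mM glucose plus 20 mM mannitol. Don't substitute sorbitol, which can itself slow lymphatics. Check pH and osmolarity.
2. Equilibrate mesenteric vessels in 5 mM glucose at 37 °C and 3 cmH2O for 30 to 45 minutes, keeping only leak-free, regular pumpers.
3. Record 10 minutes of baseline, 20 of one randomly assigned solution, and 20 of washout. The 5 mM group controls for time and switching. Longer in mannitol can make rates unreliable in rat diaphragm vessels, so check yours before extending it.
4. Finish in calcium-free buffer with EGTA for passive diameter.

Compare changes in frequency, your main outcome, plus amplitude and tone. Start with about six rats per group, counting animals as replicates. Practise sham switches first, and remember that this tests acute exposure rather than chronic diabetes.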